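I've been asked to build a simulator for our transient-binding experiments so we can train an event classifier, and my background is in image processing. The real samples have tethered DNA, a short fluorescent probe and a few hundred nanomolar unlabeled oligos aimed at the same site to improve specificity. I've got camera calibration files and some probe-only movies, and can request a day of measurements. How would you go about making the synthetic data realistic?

I'd simulate each site with the Gillespie algorithm as empty, probe-bound or competitor-bound, then render movies. Include direct displacement of probe by competitor, because at these concentrations unlabeled oligos can shorten bright events as well as lengthen dark gaps. This is most likely in short DNA gaps with crowded, high-magnesium buffer and doesn't happen in every system, so measure it. Probe-only movies can't reveal it.

Spend your day on 0, 100, 300 and 600 nM competitor with matched and mismatched targets, plus a DNA-free surface and a second laser power for bleaching. Fit inverse mean bright time against concentration to get the displacement rate, setting it to zero if durations stay flat.

Integrate emission over each exposure, apply your measured point spread function, and add background, shot noise and calibrated camera noise. Include drift, sticking and variation between molecules, randomizing parameters about twofold.

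Run real and synthetic movies through the same detector, comparing dwell-time and intensity distributions at a held-out concentration. If backgrounds look too clean, inject simulated spots into real blank movies.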